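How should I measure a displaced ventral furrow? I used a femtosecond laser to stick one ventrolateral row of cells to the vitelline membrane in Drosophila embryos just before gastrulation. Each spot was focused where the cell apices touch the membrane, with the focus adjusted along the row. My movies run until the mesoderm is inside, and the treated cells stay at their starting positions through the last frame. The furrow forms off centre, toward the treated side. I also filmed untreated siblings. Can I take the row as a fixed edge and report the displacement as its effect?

**Best answer:** Yes, you can use the ordinary analysis.

A fixed edge becomes a bad assumption when the spots are placed inside the cells, even just 2–5 μm below the surface. Such a row resists at first, then detaches and lets the tissue move more normally, so late frames no longer show a constrained embryo. You focused where epithelium and membrane meet, which is the placement that holds throughout mesoderm invagination. Your cells also stayed put to the end, well past the time when lateral tissue normally moves. You have no release to correct for.

Measure the displacement as follows.

1. Put all movies on a common clock, for example by setting zero where the ventral cells have lost 20% of their apical area.
2. Mark the original ventral midline in each embryo before the tissue shifts. Keep that reference fixed relative to the vitelline membrane.
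3. Make a kymograph across each row for your figure. Your stationary cells will appear as a trace parallel to the time axis, which documents attachment in that embryo.
4. At matched times, measure the distance from the original midline to the centre of the furrow. Use distance along the circumference or an angle in cross-section, counting movement toward the row as positive.
5. Repeat the measurement in the untreated siblings, choosing the positive side in advance.
6. Compare the groups, with each embryo as one replicate, and report the difference with its uncertainty. Use the whole invagination period, with the row treated as stationary throughout.

A shift toward the treated side is what one intact ventrolateral anchor should produce. The free flank can still move ventrally while the held flank cannot, so the contracting tissue is drawn toward the anchor. You can report the displacement as the effect of restraining that side.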